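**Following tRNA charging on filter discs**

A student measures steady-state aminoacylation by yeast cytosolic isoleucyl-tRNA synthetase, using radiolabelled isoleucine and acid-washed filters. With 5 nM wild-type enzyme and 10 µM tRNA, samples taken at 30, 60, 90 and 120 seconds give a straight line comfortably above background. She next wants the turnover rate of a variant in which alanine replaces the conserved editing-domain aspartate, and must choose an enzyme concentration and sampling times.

She should design the assay for an enzyme about four times slower. The altered residue lies far from the synthetic site, which makes reusing the wild-type conditions seem reasonable. However, this substitution can slow synthesis as well as disable editing, so her early filters could carry too few counts for a dependable slope.

She can keep the enzyme at 5 nM and sample at 1, 2, 4, 6, 8 and 10 minutes, which covers anything from no change to fivefold slowing. Alternatively, she can keep the original times and use 20 nM enzyme. In either case, she subtracts an enzyme-free blank, converts counts to product concentration, fits the initial linear portion and divides the slope by the active enzyme concentration. Doubling the enzyme should double the slope. The reported rate comes from these data alone, with no adjustment for the expected slowing.

A low turnover rate would not identify the affected step, because product release can limit the cycle. Finding out whether aminoacyl transfer itself is slower requires a single-turnover measurement with preformed enzyme-bound adenylate.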